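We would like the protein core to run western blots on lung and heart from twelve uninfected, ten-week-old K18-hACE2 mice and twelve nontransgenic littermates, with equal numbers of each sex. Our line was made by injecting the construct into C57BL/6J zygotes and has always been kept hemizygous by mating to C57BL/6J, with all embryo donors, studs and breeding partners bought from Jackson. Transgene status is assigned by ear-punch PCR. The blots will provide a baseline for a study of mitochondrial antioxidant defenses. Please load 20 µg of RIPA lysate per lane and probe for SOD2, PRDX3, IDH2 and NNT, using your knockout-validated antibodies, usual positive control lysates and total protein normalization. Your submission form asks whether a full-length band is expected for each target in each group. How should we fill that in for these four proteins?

The background of these mice matters more here than the transgene. C57BL/6J from Jackson is homozygous for a deletion of exons 7 to 11 of Nnt, so it cannot make full-length NNT, which normally runs at roughly 110 kDa. Any shortened product is expected to be unstable and scarce.

I would hesitate if an intact allele could have entered the colony, as can happen when a transgenic founder is a hybrid or a breeder comes from another substrain. But your zygotes, studs and breeding partners were all Jackson C57BL/6J, so even the DNA flanking the insertion has that origin. The ear-punch PCR says nothing about Nnt, but with this pedigree I am very confident that both groups carry the deletion, in both sexes.

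The other three genes are intact in this strain. Their proteins lose a targeting sequence on entering mitochondria, so I expect mature SOD2 at about 22 to 25 kDa, PRDX3 at about 22 to 26 kDa and IDH2 at about 45 kDa. Those are the normal products and count as full length for the form. Could they be discarded with the pellet? That is unlikely, because they are soluble matrix proteins that RIPA releases well. PRDX3 can form disulfide-linked dimers during lysis, but an ordinary reducing gel returns them to monomers. Lung will probably give weaker bands than heart, though 20 µg should suffice, and I see no reason for hACE2 expression in uninfected mice to abolish any of them.

NNT is more easily lost in handling, since it is a membrane protein that can aggregate on boiling and stay in the well. A blank lane is therefore informative only beside a working positive control, and the usual control would itself be blank if it came from C57BL/6J tissue. My one precaution is to confirm that it comes from a source with intact Nnt, such as C57BL/6N heart, handled like your samples.

I would enter yes for SOD2, PRDX3 and IDH2, and no for NNT, in both tissues of both groups. Beside NNT, write "C57BL/6J background, homozygous Nnt deletion expected." Your baseline will describe antioxidant defenses in mice that already lack this source of mitochondrial NADPH.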